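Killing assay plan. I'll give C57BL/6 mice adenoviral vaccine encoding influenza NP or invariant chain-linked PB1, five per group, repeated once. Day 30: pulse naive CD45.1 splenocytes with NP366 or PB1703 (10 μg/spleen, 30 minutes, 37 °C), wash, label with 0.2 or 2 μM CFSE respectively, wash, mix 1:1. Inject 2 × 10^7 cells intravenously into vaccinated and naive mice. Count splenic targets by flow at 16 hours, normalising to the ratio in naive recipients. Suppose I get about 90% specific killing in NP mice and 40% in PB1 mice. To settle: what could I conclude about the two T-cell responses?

I need to ask whether both targets stay equally visible to T cells for 16 hours. They get one peptide pulse, and after washing nothing replaces what dissociates. NP366 sits on H-2Db and PB1703 on H-2Kb, so equal loading doses guarantee neither equal display nor equal persistence.

How large a difference would matter? Class I complexes have half-lives ranging from under an hour to many hours. With illustrative values of six and two hours, about 40% and 6% would remain halfway through the assay. Killing of 90% versus 40% corresponds to a roughly 4.5-fold difference in cumulative killing hazard. Identical T cells could therefore produce this result if PB1 targets stayed recognisable for about three and a half hours and NP targets for all sixteen. Heavy loading buys some time, but that gap is plausible, and naive recipients cannot correct for it.

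I also don't know how many specific T cells each spleen contains. A severalfold difference in numbers could explain the gap without any difference in killing per cell.

I would conclude that both vaccines induce specific cytotoxicity, and that NP-pulsed targets are cleared more completely under these conditions. I could not conclude that the PB1 response is weaker or its cells poorer killers. To separate the explanations, I would hold washed targets at 37 °C for 0 to 16 hours and test their recognition by cognate T cells, count tetramer-positive cells, and repeat the killing assay over about three to four hours.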